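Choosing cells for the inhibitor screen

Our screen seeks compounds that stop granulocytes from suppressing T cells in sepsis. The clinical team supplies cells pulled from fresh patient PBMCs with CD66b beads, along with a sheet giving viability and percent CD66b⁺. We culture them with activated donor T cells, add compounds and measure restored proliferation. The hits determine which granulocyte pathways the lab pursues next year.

1. Stain each delivery for CD14 alongside CD66b. The supplied percentage can include CD66b-low CD14⁺ monocytic cells as well as CD66b-high granulocytes.
2. Record both shares among live singlets, leaving monocytes inside the scatter gate. Too little is known to predict the split.
3. Sort CD66b-high CD14⁻ cells for screening. Otherwise, a compound could restore proliferation by acting on monocytic cells and send us after the wrong pathway.
4. Confirm that the sorted cells suppress before adding compounds, because suppression by the mixture does not reveal which population was responsible.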